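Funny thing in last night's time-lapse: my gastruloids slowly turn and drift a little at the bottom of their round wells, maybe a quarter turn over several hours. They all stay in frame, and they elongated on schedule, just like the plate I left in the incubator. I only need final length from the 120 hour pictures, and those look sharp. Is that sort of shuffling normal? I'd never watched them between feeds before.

Yes, that's normal. Gastruloids sit unattached on a curved, nonadhesive surface, so it takes very little to move them. Stage movements and gentle convection in the medium nudge them, and they roll and resettle as their shape changes. A quarter turn over several hours is unremarkable.

Since they elongated on schedule and match the incubator plate, there's nothing to change. Go ahead and measure your 120 hour pictures, using a segmented line along the midline for any curved ones so that you don't underestimate their length.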